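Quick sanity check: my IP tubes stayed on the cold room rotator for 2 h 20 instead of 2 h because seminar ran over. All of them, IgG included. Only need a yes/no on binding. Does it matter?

No, an extra 20 minutes in the cold won't matter for binding, and every tube, including the IgG, had the same time. Carry on with your washes as usual.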